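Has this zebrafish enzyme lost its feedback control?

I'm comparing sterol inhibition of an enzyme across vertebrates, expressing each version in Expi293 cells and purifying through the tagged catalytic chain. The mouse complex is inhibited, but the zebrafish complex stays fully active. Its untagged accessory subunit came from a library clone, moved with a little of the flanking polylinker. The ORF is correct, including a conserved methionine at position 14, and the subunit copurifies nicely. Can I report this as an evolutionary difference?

Not yet. That leftover polylinker may favor initiation at Met14, giving mostly a shortened subunit that still assembles but cannot regulate. Reclone with only a Kozak element between the cloning site and start codon, keeping residue two unchanged. Also make a version deliberately starting at Met14. Compare their sterol responses, and run both beside your current preparation on a gel resolving the roughly 1.4 kDa difference. A doublet or comigration with the short control suggests truncation. Many leaders are harmless and the evidence is thin, so let this comparison decide before you invoke evolution.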